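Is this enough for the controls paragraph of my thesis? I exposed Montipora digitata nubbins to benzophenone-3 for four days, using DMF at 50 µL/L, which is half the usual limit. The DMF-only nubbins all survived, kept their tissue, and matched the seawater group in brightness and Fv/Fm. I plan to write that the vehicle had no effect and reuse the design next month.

Write only that those endpoints showed no detectable effect. At your dose, DMF can cause this species to eject mesenterial filaments, its digestive threads, without changing anything you recorded.

Next month, go solvent-free. Mix surplus benzophenone-3 with seawater in glass for at least 48 h at test temperature, leave it standing for an hour, and make dilutions from the particle-free central 80%. Verify their concentrations analytically.

Should you keep DMF, target 6 µL/L or lower and score ejection in both controls by stereomicroscope. More ejection with DMF means your results may be confounded.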